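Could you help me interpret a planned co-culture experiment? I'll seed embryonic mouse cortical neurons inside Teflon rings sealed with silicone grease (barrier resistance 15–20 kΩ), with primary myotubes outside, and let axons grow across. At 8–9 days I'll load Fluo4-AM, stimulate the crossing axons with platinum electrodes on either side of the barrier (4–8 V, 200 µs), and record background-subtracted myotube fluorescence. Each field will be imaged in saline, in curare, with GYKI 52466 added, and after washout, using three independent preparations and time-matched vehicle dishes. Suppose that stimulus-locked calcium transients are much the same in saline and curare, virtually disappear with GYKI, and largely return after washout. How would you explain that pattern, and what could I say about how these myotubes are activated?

If synaptic activation were the wrong explanation, the first suspect would be current escaping the barrier and exciting myotubes directly. That would produce stimulus-locked, curare-resistant transients, but they would also survive GYKI. Their near-complete, reversible loss leaves little room for direct excitation, and recovery argues against bleaching or rundown.

The step these controls cannot see is where GYKI acts. Antidromic spikes could recruit other cortical neurons through AMPA synapses, so the drug might silence that network upstream of the muscle. However, the crossing axons are stimulated directly and should keep releasing transmitter without network help. This alternative would require nearly all effective output to be indirect, and the final junction to use a transmitter acting through neither nicotinic nor AMPA receptors. That combination is unlikely with predominantly glutamatergic cortical axons.

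The pattern is best explained by axons releasing glutamate onto myotube AMPA receptors, causing depolarisation and calcium release. Provided the vehicle dishes remain stable, it supports functional glutamatergic transmission with no appreciable nicotinic contribution to the evoked response. It does not imply that the myotubes lack acetylcholine receptors, or that the measured calcium enters through the AMPA channels themselves.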